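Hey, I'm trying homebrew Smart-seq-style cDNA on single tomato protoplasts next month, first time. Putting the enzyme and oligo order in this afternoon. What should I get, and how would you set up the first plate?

I'd follow Smart-seq2. Order Maxima H Minus reverse transcriptase (or SuperScript II to match the original protocol), recombinant RNase inhibitor and KAPA HiFi HotStart ReadyMix. Get the published anchored oligo-dT, LNA TSO and ISPCR primer, HPLC purified and 5′ biotinylated to limit concatemers. You'll also need dNTPs, betaine, magnesium chloride, Triton X-100, SPRI beads, low-binding plates and Nextera XT with indexes. Store the TSO in single-use aliquots at −80°C.

Make the first plate a pilot with 24 single cells and three wells each of ten cells, 10 pg tomato RNA, final wash buffer and water. The wash controls reveal RNA from burst cells. Aim for over 80% viability and wash in calcium-free mannitol, since carried-over calcium can inhibit the reactions. Sort at low pressure with a 100 to 130 µm nozzle, or hand-pick in under 0.5 µl if the cells are large or fragile.

Collect into 4 µl of lysis mix containing 0.1% Triton, inhibitor, oligo-dT and dNTPs, then spin and freeze. Heat for three minutes at 72°C, chill, and reverse transcribe in 10 µl with 1 µM TSO for 90 minutes at 42°C. Compare 19 and 22 PCR cycles, clean with 0.8× beads, and look for a few nanograms peaking around 1 to 2 kb.

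Run the RNA controls a week early, so the chemistry is working before you prepare protoplasts.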